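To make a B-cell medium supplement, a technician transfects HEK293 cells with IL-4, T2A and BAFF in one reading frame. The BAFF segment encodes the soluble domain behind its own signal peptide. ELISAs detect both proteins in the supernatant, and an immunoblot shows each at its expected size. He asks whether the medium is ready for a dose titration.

This BAFF has a signal peptide in place of its membrane anchor. Full-length BAFF is type II, and such proteins can lose surface display when they follow a secreted partner through 2A, which is why they go first by default. Here, without an anchor, there is no type II insertion to disrupt. Both products are destined for the medium, so supernatant assays measure the relevant pool, and the blot confirms separation. He should keep the construct and titrate the supplement on B cells against medium from mock-transfected cultures.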